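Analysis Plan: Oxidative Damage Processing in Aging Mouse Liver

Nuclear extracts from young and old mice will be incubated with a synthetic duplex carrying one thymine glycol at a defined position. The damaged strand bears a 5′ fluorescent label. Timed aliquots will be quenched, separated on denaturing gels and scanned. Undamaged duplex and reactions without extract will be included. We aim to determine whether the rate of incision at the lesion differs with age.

**Choice of analysis.** Thymine glycol creates a background problem when repair is inferred from amplification, since polymerase can copy some unrepaired strands. Such assays benefit from non-proofreading Taq and a primer extending one nucleotide beyond the lesion. Our labeled strands go directly onto a gel, and no polymerase takes part in detection. We will therefore use standard band quantification.

**Measurement.** An analyst unaware of age group will measure the full-length band and the expected cleavage product in each lane. Scans must lie within the detector's linear range, and local background will be subtracted. Closely spaced product bands arising from different end chemistries at the incision will be summed.

**Calculation.** With product intensity P and full-length intensity S, the incised fraction is c = P/(P + S). Taking this ratio within a lane cancels loading differences. If c₀ is the fraction cleaved without extract, the corrected value is (c − c₀)/(1 − c₀).

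**Controls.** Undamaged duplex exposed to extract will reveal nonspecific cutting. Damaged duplex treated with excess purified endonuclease III will mark the product's position and show how much substrate is cleavable. Reactions with extensive smearing or loss of label will be repeated.

**Rates.** Corrected fractions will be multiplied by the starting amount of substrate and plotted against time. We will fit the early linear portion and divide its slope by the mass of extract protein. An extract dilution series will confirm that rate is proportional to protein in this range.

**Comparison.** Each mouse will contribute one rate, averaged over technical replicates, and both ages will appear on every gel. We will report the difference in group means with a 95% Welch confidence interval.

**Interpretation.** The outcome is net incision of synthetic DNA. A resealed strand migrates with uncut substrate, so these data will not be presented as completed repair or as repair within chromatin.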